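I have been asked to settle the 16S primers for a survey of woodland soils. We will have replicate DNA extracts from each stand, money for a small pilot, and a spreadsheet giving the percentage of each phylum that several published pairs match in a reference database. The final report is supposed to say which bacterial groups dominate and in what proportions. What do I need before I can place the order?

I should shortlist from the spreadsheet, then choose by comparing pilot reads with group-specific qPCR on the same extracts. The spreadsheet counts sequences that clear a cutoff, but read share depends on how a group amplifies against its neighbors. Even the sign of the bias can surprise me: in forest soil annealed at 53°C, 967f/1391r gives Bacteroidetes more of the reads than qPCR indicates, despite poor predicted coverage.

First I will score each candidate, including 341f/785r as my soil default, by total mismatches and by PrimerProspector's weighted score. That is 0.40 × non-3′ mismatches + 1.00 × 3′ mismatches + 1.00 × non-3′ gaps + 3.00 × 3′ gaps, with another 3.00 if the last base mismatches. Lower is better. The methods flag different groups, and simple counts can come closer to the sequencing. I will still take 3′ mismatches seriously, because they impair extension.

Next I will sequence the same replicates with every pair and run qPCR for total bacteria, the dominant groups and each flagged group. For totals I can use EUB338f/EUB518r and Bact1369f/Prok1492r, with plasmid standards from 10³ to 10⁸ copies per μL. Group copies divided by total copies gives the share to set beside the reads.

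The essential step is to look both above and below that share. If an important group departs either way by more than the replicates vary, I will put a mock community through both methods and replace whichever primers misreport it.

Should an excess appear, I can safely write that the group was "overrepresented relative to qPCR under our conditions." Writing that it "amplifies preferentially" would go too far on that comparison alone, since an overstrict cutoff together with a qPCR undercount could look identical.

I will order pilot quantities now, and commit to the pair that best combines qPCR agreement, richness at equal depth and few organelle reads.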